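Staining for smooth muscle is meant to help pathologists find where cancer has escaped a gland. In mouse prostate tumours driven by the MYC gene, however, the muscle sheath vanishes before invasion begins. Counting bare glands overcounts invasive cancers, which must also lose their basal lining and enter surrounding tissue.

In the freshwater animal Hydra, gadolinium multiplies the cups with which cells swallow fluid, yet dye-filled vesicles show no detectable increase. The cups may stall, or the dye may fail to light up. In both cases, an early event promises more than the final measurement delivers.

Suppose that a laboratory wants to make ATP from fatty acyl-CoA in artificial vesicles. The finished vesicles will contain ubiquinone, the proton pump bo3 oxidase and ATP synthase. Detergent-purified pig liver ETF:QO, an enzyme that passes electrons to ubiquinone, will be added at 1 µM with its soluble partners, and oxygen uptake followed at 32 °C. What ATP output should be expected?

Like a bare gland or an open cup, oxygen uptake marks an early stage, and can look convincing when a later one fails. ATP also requires a membrane that holds protons, so a forecast from oxygen could be far too high.

Bacterial ETF:QO added to finished vesicles transfers electrons but impairs ATP synthesis at 0.5 µM and above, probably through proton leak. For the pig enzyme, this is a suspicion to test. Drive the vesicles with NADH and the dehydrogenase NDH-2, which is tolerated at 1 µM, and see whether increasing doses of ETF:QO lower ATP output. If they do, mix ETF:QO with the oxidase, synthase and liposomes in 0.5% cholate, and only then remove the detergent. Repeat the NADH test on these vesicles, then supply acyl-CoA and count only ATP that the uncoupler gramicidin abolishes.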